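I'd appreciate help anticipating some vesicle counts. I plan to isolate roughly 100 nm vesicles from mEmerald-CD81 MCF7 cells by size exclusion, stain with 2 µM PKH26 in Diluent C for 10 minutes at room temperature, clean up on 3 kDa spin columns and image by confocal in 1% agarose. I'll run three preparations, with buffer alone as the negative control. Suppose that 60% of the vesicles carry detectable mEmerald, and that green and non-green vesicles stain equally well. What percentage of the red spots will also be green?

You would get 60% if every red spot were a vesicle. However, PKH26 forms its own fluorescent aggregates, many of them vesicle-sized, and a 3 kDa filter retains these along with your sample. By confocal, both appear as diffraction-limited spots, so the aggregates add to the red-only count. Buffer alone won't reveal them. Take dye in Diluent C through the same procedure without vesicles, and consider a density gradient for cleanup.

The overlap will be 60% multiplied by the fraction of red spots that are real vesicles. Expect well below 60%, possibly only a few percent if aggregates dominate, with the exact figure depending on your dye-to-vesicle ratio.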